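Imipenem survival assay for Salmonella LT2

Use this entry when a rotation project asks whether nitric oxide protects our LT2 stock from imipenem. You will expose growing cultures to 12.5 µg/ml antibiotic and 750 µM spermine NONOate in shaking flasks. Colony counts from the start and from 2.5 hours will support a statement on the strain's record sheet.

Survivor counts reflect the medium as well as the treatment. In one Salmonella strain, this dose rescues most cells in minimal glucose but few in rich broth, so check LT2 accordingly.

1. Grow and treat cells in both media, since broth alone can hide protection. Better retained proton motive force in broth is the favored explanation, with fuller growth arrest in minimal medium still possible.
2. Include untreated, donor, drug and combined flasks to separate protection from toxicity.
3. Compare surviving fractions within each medium, since baseline killing may differ.
4. Record each verdict with its medium, so that readers know where it applies.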